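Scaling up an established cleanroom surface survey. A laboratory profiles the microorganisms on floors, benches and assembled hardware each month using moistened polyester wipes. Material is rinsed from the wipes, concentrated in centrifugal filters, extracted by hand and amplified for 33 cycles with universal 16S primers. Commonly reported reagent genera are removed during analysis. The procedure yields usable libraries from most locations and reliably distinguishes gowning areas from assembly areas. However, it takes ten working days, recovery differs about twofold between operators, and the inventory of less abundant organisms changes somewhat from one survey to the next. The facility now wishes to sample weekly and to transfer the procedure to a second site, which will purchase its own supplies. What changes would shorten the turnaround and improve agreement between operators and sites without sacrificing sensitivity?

The most useful changes are to standardise wiping, automate extraction and replace the genus blacklist with controls processed in every batch. At 33 cycles, some of the shifting minor inventory is probably reagent background or random sampling of scarce template. A second site buying its own supplies will have a different background, which could look like a real site difference. A fixed list misses those contaminants and also deletes true cleanroom residents such as Acinetobacter.

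Each batch should include an air-exposed wipe, an extraction blank passed through a concentrator, a PCR blank and a dilute mock community. Identify contaminants by site and lot, for example with the prevalence method in decontam. Specify identical wipes, filters, kits and polymerase, record lots, and test new ones before use. Reanalyse earlier surveys without the blacklist, treating their rare taxa as provisional.

Operator differences most likely arise during wiping and rinsing. Fix the area, typically one square metre on floors, along with the wetting volume, three passes in different directions and a timed mechanical rinse. Qualify operators on seeded coupons. A small spike of cells foreign to the facility, added to each rinse, separates processing losses from poor pickup.

For speed, use a magnetic bead extractor with bead beating and an elution of 30 to 50 µL. Retain the concentration step unless a dilution series shows the same detection limit without it, and keep manual extraction for critical hardware if automation recovers less. Running 16S qPCR gives a next-day measure of load and shows which samples exceed the blanks. With libraries on day two and a small sequencing run booked weekly, reporting in five working days is realistic. Nanopore sequencing is an alternative if queues dominate, but requires a new baseline.

Before transfer, run both procedures on split rinses for three or four surveys, then exchange blinded rinses and coupons between sites. Agree on limits for recovery, blank levels and detection beforehand.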